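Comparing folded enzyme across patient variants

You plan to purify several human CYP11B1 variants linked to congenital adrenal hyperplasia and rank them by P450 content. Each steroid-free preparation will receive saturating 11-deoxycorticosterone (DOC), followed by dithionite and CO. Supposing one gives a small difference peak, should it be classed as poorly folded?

With DOC bound, even wild-type CYP11B1 is only partly reduced by dithionite. An undercount more likely reflects ferric enzyme unable to bind CO than breakdown of the complex, though both could contribute.

Substitute 5 mM Cymal-5 for DOC, which converts the wild type fully. Variants may behave differently, so inspect absolute spectra near 448 nm (complex), 392 nm (unreduced) and 420 nm (possible inactive P420). Estimate µM separately as A393 / 0.096, using DOC-saturated ferric enzyme with a confirmed high-spin peak and a 1 cm path. Do not assign a folding defect from the small peak alone.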